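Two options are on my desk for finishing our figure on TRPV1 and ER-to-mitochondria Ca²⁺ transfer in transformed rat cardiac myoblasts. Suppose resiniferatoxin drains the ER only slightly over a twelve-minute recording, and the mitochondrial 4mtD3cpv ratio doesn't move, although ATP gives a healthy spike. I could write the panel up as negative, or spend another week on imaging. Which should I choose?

A quick "no transfer" caption would treat the ATP spike as proof that I could see a small, slow change. It doesn't prove that. In SV40-transformed H9c2 cells, resiniferatoxin can raise the mito-R-GECO1 signal while an ATP-responsive 4mtD3cpv stays flat. Our cells are similar enough that I should check, and more replicates with the same probe could just repeat the miss.

The extra week is worthwhile if I spend it on mito-R-GECO1. Its listed Kd is roughly 0.14 µM, compared with 0.6 µM for 4mtD3cpv. That probably explains the difference, though its pH sensitivity could play a part.

1. Two days ahead, I'll transfect sister coverslips with one probe or the other, using 2 µg of plasmid per well in six-well plates.

2. I'll collect a frame every 5 seconds at room temperature, in Ca²⁺-free buffer containing 1 mM EGTA.

3. I'll establish our dose and timing from nanomolar resiniferatoxin upward, with 10 µM as a workable reference, and confirm release with the ER sensor.

4. The drug will go in during acquisition. Preincubation asks a different question, since half an hour of exposure can lower resting matrix Ca²⁺ as read by 4mtD3cpv.

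5. Separate coverslips will get 100 µM ATP, and runs will end with 1 µM ionomycin.

6. I'll record twelve minutes of vehicle, because I have no ratio to correct drift, and run a matrix pH control with the drug.

7. I'll pretreat with 10 µM iodoresiniferatoxin to block most release. I'll also test it alone, as it can dim R-GECO1.

Resting comparisons will stay on 4mtD3cpv, because raw R-GECO1 brightness depends on expression.

If only mito-R-GECO1 rises, I'll claim transfer once pH is excluded or uniporter blockade removes the signal. If both detect only ATP after titration and verified release, I'll write "no detectable transfer." I'm booking the extra week.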